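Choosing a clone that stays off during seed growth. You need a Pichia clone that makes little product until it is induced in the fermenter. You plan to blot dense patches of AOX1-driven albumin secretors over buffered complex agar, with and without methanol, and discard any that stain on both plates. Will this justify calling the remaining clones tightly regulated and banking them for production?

A quick cull could throw away your best producers for a fault they may not have in the fermenter. On this kind of blot, an albumin-secreting MutS strain stains as heavily without added methanol as with 1%. That does not establish how it behaves in liquid.

What to do: Put an empty-vector patch on every membrane and count only color above it. Prepare an inducing plate, an adjacent 0% plate and a sealed 0% plate kept elsewhere. Wash off the cells, stain the membranes together, and take early and late photographs.

How to read it: Signal on the adjacent 0% plate but not the distant one suggests vapor. Signal on the distant plate needs no added methanol, which rules that plate out as a negative control. It qualifies only for clones that are no darker than the empty-vector patch there. An early difference that later disappears means the stain is saturating.

Decision: Keep the strong stainers. Choose which to bank from Western blots of supernatants taken in your seed medium and after induction.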